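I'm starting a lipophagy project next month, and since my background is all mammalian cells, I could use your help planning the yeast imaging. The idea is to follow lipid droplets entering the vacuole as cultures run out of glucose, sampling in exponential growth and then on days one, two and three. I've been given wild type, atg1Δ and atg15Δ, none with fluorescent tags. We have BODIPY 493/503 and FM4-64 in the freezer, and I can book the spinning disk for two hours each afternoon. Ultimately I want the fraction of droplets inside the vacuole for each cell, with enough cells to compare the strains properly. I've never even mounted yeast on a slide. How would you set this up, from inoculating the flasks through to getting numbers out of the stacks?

I'd image live cells stained with both dyes, starting with a pilot of all three strains. Grow overnight starters in synthetic complete medium with 2% glucose, then dilute to OD600 0.1 in 25 mL in 125 mL flasks, shaking at 30 °C. Sample at OD 0.5 and at 24, 48 and 72 hours, with three independent runs.

At each point, stain about one OD unit with 20 µM FM4-64 for 30 minutes, wash, and chase at 30 °C. Allow 30 to 60 minutes in exponential growth but about three hours from day one, as delivery to the vacuole slows near stationary phase, so start well before your slot. Use that culture's own cell-free spent medium throughout, because fresh glucose reverses starvation. Add BODIPY at 1 µg/mL for the last ten minutes, then wash.

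At that stage atg15Δ is slower still, often leaving dye at the surface and in puncta that can pass for small vacuoles. Pilot three, four and five hours, including on day three, then stagger staining to image all strains at the same culture age, with a wild-type control at the longest chase. The rings may stay weak, in which case try CMAC for the lumen, or tag Vph1 with mCherry, though some of that also enters the lumen in older cultures.

To mount them, coat a glass-bottom dish with 1 mg/mL concanavalin A for ten minutes, rinse, settle the cells for five minutes and rinse off loose ones. Use a 100× oil objective and 0.25 µm steps through about 7 µm. Image BODIPY at 488 nm with a green bandpass filter and FM4-64 at 561 nm, checking bleed-through with singly stained cells. Take both channels at each plane with short exposures, because droplets inside vacuoles move. Aim for 100 to 200 cells per sample, which should fit your slot.

Segment cells with Cellpose, then vacuoles and droplets in 3D in Fiji, and divide the droplets centred inside the vacuole by each cell's total. Check rings against brightfield and report the fraction of incompletely labelled cells. Avoid projections, which put overlying droplets inside. Record ambiguous rim contacts separately, exclude dead cells that stain brightly throughout, and check a blinded subset by hand. Compare strains using cultures as your replicates.

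Expect uptake to rise in wild type and stay low in atg1Δ. In atg15Δ, undigested droplets can accumulate, so a high fraction needn't mean more lipophagy. Keep the flasks until day five in case uptake is late.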